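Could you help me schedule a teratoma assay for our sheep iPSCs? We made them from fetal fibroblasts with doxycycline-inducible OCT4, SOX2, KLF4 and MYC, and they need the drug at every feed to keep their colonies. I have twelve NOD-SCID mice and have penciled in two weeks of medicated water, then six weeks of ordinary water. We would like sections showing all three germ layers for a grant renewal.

Keep the mice on doxycycline until each tumor approaches 10 mm, within humane limits, then withdraw it and harvest seven days later. Established grafts can remain transgene-dependent, so six weeks without induction could shrink away your evidence, whereas one week can suffice to detect markers of all three layers. Measure daily after withdrawal, and harvest early if the diameter halves or reaches 5 mm. Budget roughly seven weeks for growth, but let size decide. These timings come from limited pig work, so check them against your first sheep grafts.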